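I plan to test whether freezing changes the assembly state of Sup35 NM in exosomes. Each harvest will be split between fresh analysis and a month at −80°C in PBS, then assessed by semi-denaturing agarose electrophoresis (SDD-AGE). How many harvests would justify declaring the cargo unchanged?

Variation between harvests is the obvious worry, but splitting each one controls for it.

What concerns me is declaring everything unchanged with a readout that covers only some forms. Whatever falls outside its categories is missed in every replicate. Scabies microscopists who record only whole mites, eggs and droppings similarly miss slides containing just fragments. Your gel records SDS-resistant polymers and resolves small assemblies poorly, so you could approve storage that alters the cargo.

Preparations that agree on SDD-AGE can differ markedly in small oligomers. Before adding detergent, treat fresh and thawed vesicles with 0.005% glutaraldehyde for 15 minutes at 37°C. Quench with Tris, then blot after SDS-PAGE. Take exosomes carrying only soluble NM through both conditions, as they can smear although their lysate does not. Pilot three harvests, and use the variation in paired oligomer fractions to choose your final number.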